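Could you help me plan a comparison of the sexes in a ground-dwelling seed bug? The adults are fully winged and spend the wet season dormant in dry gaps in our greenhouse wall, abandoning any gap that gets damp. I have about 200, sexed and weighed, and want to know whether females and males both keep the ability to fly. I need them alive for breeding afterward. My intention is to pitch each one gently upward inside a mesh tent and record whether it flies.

I would build the comparison around their dislike of damp. Dormant insects may ignore being pitched upward despite being able to fly, so you could get zero for both sexes and wrongly conclude that both lose flight. A wet tile surrounded by water gives them something to escape and leaves flying as the exit.

This idea comes from darkling beetles, with only qualitative evidence in one tropical species. Treat it as unproven for your bugs until you have checked it.

1. **Prepare the tray inside your tent.** Center an earthen tile in a plastic tray and add enough water to cover half of it. The surface left above water should be wet, with no bridge to the rim.

2. **Try it on dormant bugs of both sexes.** Use separate sets for the tile and for tossing, and take flight in either as evidence of ability. Watch especially for bugs that rest contentedly on the wet clay or scramble across the water. Either habit may mean you need another stimulus.

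3. **Settle the conditions.** There is no accepted observation period, so pick one that easily outlasts your slowest pilot takeoff. Use it every time, with an unchanged water level and hour.

4. **Draw about 20 of each sex at random.** Give each bug its own turn on the tile. In a group, one departure could provoke others and distort your comparison.

5. **Keep three tallies.** Record flying off, remaining and entering the water. For each sex, give the number that flew over the number tried, and repeat every month until dormancy has ended.

6. **Investigate a blank result.** Run active bugs through the same arrangement when you have some, and test another escape cue. Without dissection, you cannot attribute it to degenerated muscles.

Takeoffs in both sexes would show that at least some of each retain flight, though not how far they can go. Interpret a difference cautiously, since the sexes might differ in willingness and the number of missed fliers is unknown.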